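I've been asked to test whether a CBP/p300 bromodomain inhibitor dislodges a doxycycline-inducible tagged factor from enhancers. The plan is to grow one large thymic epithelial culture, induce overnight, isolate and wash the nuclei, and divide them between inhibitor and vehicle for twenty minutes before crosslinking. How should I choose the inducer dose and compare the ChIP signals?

A drug aimed at transcription, with a transgene supplying the readout, makes me pause. Treatments can change the supply of whatever is being detected. In living cells, even brief CBP/p300 degradation can raise transgene expression, so extra protein may hide weaker binding, spike-in or not, and each arm may need its own inducer dose.

But that requires protein synthesis during treatment. My drug meets only washed nuclei, without the cytoplasm needed for translation, and both tubes inherit their protein from one culture.

So I'll use a single doxycycline dose giving roughly physiological expression, split the nuclei evenly, and compare spike-in-normalised signal at CBP/p300-rich enhancers as usual. There is nothing to retitrate.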